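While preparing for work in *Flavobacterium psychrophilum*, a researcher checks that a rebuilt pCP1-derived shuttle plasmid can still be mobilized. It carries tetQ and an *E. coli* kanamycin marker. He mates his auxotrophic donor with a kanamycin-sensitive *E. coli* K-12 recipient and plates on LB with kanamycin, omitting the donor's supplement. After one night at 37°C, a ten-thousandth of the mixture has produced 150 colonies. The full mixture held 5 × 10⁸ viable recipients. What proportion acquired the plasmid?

Suppose a proportion t of N recipients carries the plasmid, and a share s of the mixture reaches the agar. These cells found tNs colonies. If they make up a fraction q of the K colonies seen, then qK = tNs, which rearranges to t = qK/(Ns).

Everything turns on whether q is near one. It can be near zero when *F. psychrophilum* is selected with tetracycline on tryptone yeast extract salts agar, because ordinary recipients can form hundreds of colonies after six or seven days. That setting calls for a matched mating with a plasmid-free donor, and preferably a gentamicin marker.

The recipient here, however, is *E. coli* K-12 under overnight kanamycin selection. The tetQ gene plays no part in it. Sensitive recipients are killed, the donor lacks its supplement, and spontaneous resistance is negligible among the 50,000 recipients plated.

He can therefore set q to one and read the plate as usual: t = 150/(5 × 10⁸ × 10⁻⁴) = 0.003. About 0.3% of the recipients carry the plasmid.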